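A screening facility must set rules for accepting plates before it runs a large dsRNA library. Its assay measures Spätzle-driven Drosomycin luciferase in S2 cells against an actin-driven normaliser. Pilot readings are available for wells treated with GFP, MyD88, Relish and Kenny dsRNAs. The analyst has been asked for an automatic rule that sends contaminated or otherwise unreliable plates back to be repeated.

The customary rule rejects a plate whenever Relish knockdown lowers the Toll readout, but here it would discard good plates. This reporter needs Relish as well as Dorsal to respond to Spätzle in S2 cells, even when upstream Imd components are dispensable. A low Relish well alone demonstrates neither contamination nor off-target silencing.

Base acceptance on upstream components. For each well, divide reporter by normaliser, then express that ratio as a percentage of the induced GFP dsRNA ratio. Accept plates on which MyD88 knockdown approaches the uninduced GFP level while Kenny or Imd knockdown stays near the induced level. Validate the Kenny and Imd dsRNAs beforehand by their suppression of an Attacin A reporter after four hours with heat-killed E. coli. If they also lower the Spätzle response, hold the plate and investigate unintended Imd stimulation.

Because laboratories have obtained mixed results, set numerical limits from a local calibration that also includes Dorsal, Dif, Relish, PGRP-LC and Tab2. Repeat it whenever the cell stock, promoter or stimulus changes.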